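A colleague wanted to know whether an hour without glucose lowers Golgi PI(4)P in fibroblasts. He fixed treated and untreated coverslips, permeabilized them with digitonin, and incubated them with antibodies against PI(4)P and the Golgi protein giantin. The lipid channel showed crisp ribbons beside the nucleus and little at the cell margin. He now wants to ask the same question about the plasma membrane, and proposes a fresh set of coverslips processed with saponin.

Go ahead with the second set, and keep the digitonin images for the Golgi analysis. The point I checked before agreeing was what you used to detect the lipid. Had it been labelled SNAP-P4C protein, I would have suggested one preparation, with warm paraformaldehyde and glutaraldehyde followed by probe in 0.5% saponin on ice. That shows surface, Golgi and endosomal PI(4)P together, so borrowing the two-detergent routine would only lose information.

You used an anti-lipid antibody, and those do need conditions suited to each compartment. Bright ribbons with dim margins are the normal appearance after digitonin. Expect roughly the reverse from your saponin run.

Follow your standard plasma membrane protocol, handle both glucose conditions side by side, and include a surface marker for drawing masks. Compare intensities after removing background, and repeat on independent cultures. One extra coverslip given 100 nM GSK-A1 for 30 minutes should lose much of its peripheral signal, which will help confirm the stain. Present each compartment against its own untreated control.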